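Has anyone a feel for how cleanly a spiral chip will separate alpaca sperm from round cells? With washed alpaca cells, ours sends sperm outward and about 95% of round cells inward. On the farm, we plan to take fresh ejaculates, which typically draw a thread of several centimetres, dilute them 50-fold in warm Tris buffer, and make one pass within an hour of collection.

Your 95% describes cells removed from their native fluid, whereas on the farm that fluid will go through with them. A secretion that draws threads may not disperse evenly in buffer. Surviving strands could accumulate along a wall and dislodge the cells that belong there, which no calculation from the dilution factor would reveal.

For you, the vulnerable stream would be the round cells. If they shift outward, the product will be much dirtier than predicted, though the sperm count may look excellent.

This happens with viscous human semen, on evidence limited to one channel design. At the same dilution, most leukocyte-sized beads can enter the sperm outlet on the first pass while sperm behave normally, probably because of residual gel. One or two passes condition the fluid before later ones purify it. For alpacas, that is grounds for suspicion and doesn't supply a number.

To find out, spike a diluted ejaculate with fluorescent beads matched to your round cells. Run four passes at your established flow rate, reloading only the outer output, and start with enough to stay above the dead volume after four halvings. Count beads, round cells and sperm each time, and image the bead stream. If the same thing is happening, removal should start poorly and improve as the beads return inward. If it stays poor, dilute more or wash first.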